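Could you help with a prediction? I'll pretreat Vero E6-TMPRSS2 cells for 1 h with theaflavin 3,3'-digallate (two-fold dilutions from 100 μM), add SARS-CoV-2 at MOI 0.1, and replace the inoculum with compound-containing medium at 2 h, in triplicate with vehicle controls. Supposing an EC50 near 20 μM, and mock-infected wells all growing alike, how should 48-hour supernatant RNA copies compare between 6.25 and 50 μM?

Let's put both doses on the curve: 6.25 μM is about a third of the EC50, and 50 μM is 2.5 times it. With a Hill slope of one, we keep roughly 76% and 29% of vehicle yield. With a slope of two, we keep roughly 91% and 14%.

Could the drop come from poisoned cells? We would need to lose well over half their productive capacity at 50 μM. Mock-infected wells growing alike across the doses make that unlikely.

Could the virus run out of cells? At MOI 0.1 we infect roughly a tenth initially, and 48 hours allows several rounds of about 8 to 12 hours, so vehicle wells may plateau while treated wells catch up. That can raise the apparent EC50, but if 20 μM describes this 48-hour readout, the effect is already included. Leftover inoculum could also set an RNA floor, but after replacement it is probably below 1% of vehicle yield, against the 14 to 29% we expect to measure.

So we should see roughly three- to sevenfold fewer RNA copies at 50 μM than at 6.25 μM, about 1.5 to 3 PCR cycles, with the lower dose close to vehicle. A steeper curve would widen the gap.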